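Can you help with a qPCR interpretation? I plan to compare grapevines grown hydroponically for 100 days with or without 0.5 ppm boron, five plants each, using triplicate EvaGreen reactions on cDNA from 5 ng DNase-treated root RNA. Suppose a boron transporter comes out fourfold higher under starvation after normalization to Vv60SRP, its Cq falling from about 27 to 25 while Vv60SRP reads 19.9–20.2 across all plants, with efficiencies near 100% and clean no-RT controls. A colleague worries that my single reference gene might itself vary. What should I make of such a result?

You should read it as a roughly fourfold increase in the transporter's transcript in boron-starved roots. Your own numbers answer your colleague's worry.

A reference gene can mislead if it shifts with treatment. To create a fourfold increase from nothing, Vv60SRP would have to fall about fourfold under starvation, which would delay its Cq by about two cycles at the same RNA input. Instead, it spans only 0.3 cycles across all ten plants. Even if that whole spread lay between the two treatments, it would alter the ratio by only about 1.2-fold, leaving an increase of roughly three- to fivefold.

The result is also visible before normalization. From the same 5 ng of RNA, the transporter's Cq drops from 27 to 25, and two cycles at nearly 100% efficiency is fourfold. For both observations to mislead you, the starved samples would need to yield about four times as much cDNA while Vv60SRP expression fell by almost exactly the same factor in every plant. That coincidence is not a realistic explanation. The DNase treatment and clean no-RT controls also rule out a meaningful contribution from genomic DNA.

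Average the technical triplicates, compare ΔCq values with five plants per group, and report the fold change with its confidence interval. Include the raw Vv60SRP Cq values for each treatment, since they show that it was a stable reference in this experiment.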